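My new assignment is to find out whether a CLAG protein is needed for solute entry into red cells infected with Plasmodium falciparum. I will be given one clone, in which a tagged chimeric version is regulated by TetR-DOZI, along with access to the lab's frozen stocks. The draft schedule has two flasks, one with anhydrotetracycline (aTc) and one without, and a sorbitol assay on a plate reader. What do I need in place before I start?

Two flasks will tell me what withdrawal changes. If they differ clearly and aTc itself has no effect on the assay, the protein contributes. If they agree, I am stuck, because a clone like this can have defective transport even on aTc. Healthy smears would not rule that out.

So the first job is to thaw the unmodified parent. I will keep it and the clone with and without 2 μM aTc, synchronize all four cultures, and run at least three independent trials in 280 mM sorbitol with no inhibitor. I want absolute values of 1/half-time, because scaling everything to the +aTc flask would bury the baseline.

I will check the parent for a drug effect and correct for any I find. Then I will hold each arm against the parent, using a margin chosen beforehand. A +aTc flask within that margin becomes my reference. Two equally low flasks mean an impaired clone with no detectable added effect of depletion, for reasons I would not yet know. In that event I will report just that and propose a knockout in the same background, without calling the protein unnecessary.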